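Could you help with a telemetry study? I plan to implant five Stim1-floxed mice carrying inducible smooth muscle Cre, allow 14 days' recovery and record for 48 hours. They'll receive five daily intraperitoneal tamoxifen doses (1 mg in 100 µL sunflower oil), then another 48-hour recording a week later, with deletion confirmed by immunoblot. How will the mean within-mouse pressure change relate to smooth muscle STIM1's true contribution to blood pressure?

Let's write the measured change as deletion plus whatever else differs between recordings. Could handling, oil or elapsed time supply much of it? We give 0.5 mL of oil in total, and each injection raises pressure for roughly an hour, against a week's wait. Residual oil may irritate the peritoneum, but should have little sustained pressure effect. Surgical recovery is largely complete by day 14, so we might expect roughly 2–3 mmHg of drift, against perhaps 10 or more from a substantial loss of arterial tone.

Next comes tamoxifen, at about 40 mg/kg daily. With a half-life of roughly half a day to a day, a week clears most of it, even allowing for slow release from oil. Meanwhile, STIM1 has had 7–12 days to decay. Any remainder would shrink the effect, and an arterial immunoblot will reveal that.

So the mean change should reasonably approximate STIM1's net contribution to resting pressure at that time, with the sign reversed: a fall means STIM1 normally supports pressure. We should read it as the effect remaining after reflex and renal compensation. If it is only a few mmHg, we would need tamoxifen-treated, Cre-negative littermates to separate it from background.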